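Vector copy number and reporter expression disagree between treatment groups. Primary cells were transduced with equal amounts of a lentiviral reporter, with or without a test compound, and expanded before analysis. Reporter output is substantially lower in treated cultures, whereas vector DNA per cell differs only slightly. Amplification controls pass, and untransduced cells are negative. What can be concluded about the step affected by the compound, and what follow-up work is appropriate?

The step can't be assigned yet. The compound may reduce expression after integration, but similar copy numbers after expansion don't exclude fewer initial integrants. In dividing primary T cells, reporter-expressing cells appear to be outgrown, so controls can lose proviruses while silenced cultures keep theirs. This is less certain in other cells. Also, total vector DNA doesn't prove integration, and episomes can persist if treatment slowed division.

First, repeat with Alu-PCR and reporter readings around days 3 and 7, with raltegravir as a control, comparing growth and 2-LTR circles too. Judge integration from day 3, where fewer integrants with more circles indicates an integration block. A higher day 7 to day 3 copy ratio in treated cultures suggests selection masked it.

Also add compound to cells already stably transduced, measuring viability and reporter per cell. A drop suggests effects on expression, cell health or the reporter itself. Reporter mRNA helps separate transcript loss from protein effects.

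If it only acts during transduction, low day 3 expression per integrant suggests silencing or altered site selection, as with LEDGINs, so try reactivation with an HDAC inhibitor, then integration site sequencing.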